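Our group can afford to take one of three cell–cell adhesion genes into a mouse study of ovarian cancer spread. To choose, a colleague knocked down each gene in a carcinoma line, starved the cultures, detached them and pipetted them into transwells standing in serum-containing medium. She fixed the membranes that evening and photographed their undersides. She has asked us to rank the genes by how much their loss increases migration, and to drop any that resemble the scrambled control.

Repeat the assay with densely seeded cells starved on the inserts before ranking or dropping any gene. Detachment breaks the junctions through which these proteins would restrain movement. When serum is present from the outset, scrambled controls can cross before reconnecting and move as much as a knockdown. Every gene is scored against that inflated baseline, so the best candidate for the mice could look inactive.

1. Pilot the seeding density and settling time. Look for viable controls with α-catenin or the relevant cadherin along shared borders. Support for this approach comes from one protein in melanoma, so confirm that these ovarian cells form junctions without serum.
2. Harvest each culture, wash out the serum, and resuspend in serum-free medium. Omit insulin and IGF1, which can suppress junction formation.
3. Plate about 120,000 cells/cm², multiplying by membrane area to get the cell number. A 6.5 mm insert with 8 µm pores takes roughly 40,000.
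4. Leave the inserts for 12 hours with 100–200 µL of serum-free medium inside and 600 µL underneath. This is when the controls regain their contacts. Extending it to 24 hours may widen the difference if they stay healthy.
5. Fix a spare insert for each condition to record early crossing. Transfer the others, undisturbed, to 10% serum, keeping the upper medium serum-free.
6. Fix at about 6 hours for a fast line or 10–24 hours for a slow one. Divide each knockdown count by that experiment's scrambled count, and rank those ratios.

Before committing animals, test the leading knockdown and its control at high and low density, with and without settling, holding total starvation constant. If contacts provide the restraint, sparse or freshly plated controls should approach the knockdown. Drop a gene for lack of effect only if the controls had junctions when migration began.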